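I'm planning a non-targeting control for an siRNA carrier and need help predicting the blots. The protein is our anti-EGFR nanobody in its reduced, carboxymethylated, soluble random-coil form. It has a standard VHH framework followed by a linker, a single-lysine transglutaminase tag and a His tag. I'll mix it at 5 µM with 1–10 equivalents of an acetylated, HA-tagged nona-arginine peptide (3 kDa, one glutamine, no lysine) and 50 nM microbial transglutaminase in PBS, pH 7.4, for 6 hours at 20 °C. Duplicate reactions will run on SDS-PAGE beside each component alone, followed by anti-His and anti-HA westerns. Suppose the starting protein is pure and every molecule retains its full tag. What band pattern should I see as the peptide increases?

Let's start with why transglutaminase tagging is normally site-specific. The enzyme favours lysines in flexible, accessible stretches of chain. In a folded nanobody, the framework lysines sit in rigid structure, leaving the tag as the only good substrate. Our protein is a random coil, so that protection is gone. A standard VHH has roughly three to five lysines of its own, and carboxymethylating the cysteines leaves them free.

Could the tag still win? Its sequence may make it faster, but the enzyme is fairly tolerant of lysine context, and we allow six hours with up to tenfold excess peptide. We should expect appreciable reaction elsewhere. The peptide itself cannot form chains, since it is acetylated and has no lysine, so each step upward marks another modified protein site.

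We should therefore see a ladder. Near one equivalent, anti-His should show starting protein, a band about 3 kDa higher and perhaps a faint second adduct. As peptide increases, the starting band should fade while bands at roughly +6, +9 kDa and possibly beyond grow, with the arginines distorting the apparent spacing. Anti-HA should detect every shifted rung, favouring the higher ones, with free peptide near the dye front if retained. For a singly modified control, we should conjugate the folded nanobody and purify it before reducing and alkylating, or use a folded irrelevant nanobody.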